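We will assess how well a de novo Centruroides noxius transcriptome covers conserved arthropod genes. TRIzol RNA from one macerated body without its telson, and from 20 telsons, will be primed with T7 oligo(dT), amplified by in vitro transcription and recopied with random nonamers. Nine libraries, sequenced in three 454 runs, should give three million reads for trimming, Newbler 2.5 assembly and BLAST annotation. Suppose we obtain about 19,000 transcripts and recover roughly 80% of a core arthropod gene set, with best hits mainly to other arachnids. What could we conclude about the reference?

Your recovery figure depends on which RNAs survive preparation and what counts as finding a gene. Maceration releases RNA from gut contents and resident microbes as well as scorpion tissue, and TRIzol extracts all of it. Oligo(dT) priming then selects against most bacterial RNA, although polyadenylated viral or prey transcripts can pass through. To change your conclusion, foreign sequences would have to supply a substantial share of the core genes. Viruses do not carry that repertoire, bacteria would match only a limited subset, and insect prey would give mainly insect hits. With best hits mainly to arachnids, contamination is probably a small annotation issue.

The amplification has a more noticeable side effect. T7 oligo(dT) anchors copying at the poly(A) tail, in vitro transcription carries forward any truncation, and recopying with random nonamers shortens the products further. You should therefore expect 3′ bias and missing 5′ ends. Trimming should remove primer and adaptor sequence, while 454 homopolymer errors can leave frameshifts in the assembly. These effects reduce the number of intact coding sequences, but BLAST can recognize partial genes, so they are more likely to lower your recovery than to inflate it.

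Pooling 20 telsons adds allelic variation and many abundant venom transcripts, which can consume reads and lead Newbler to report several sequences for one gene. That affects the meaning of the 19,000 total, but scarcely affects a score that counts each core gene once. The body sample supplies the broader tissue coverage you need.

You could reasonably conclude that you have a useful, predominantly scorpion reference with broad but incomplete coverage, representing about four-fifths of the conserved arthropod genes tested. Report the alignment coverage threshold and separate complete from partial matches. The result does not imply 19,000 distinct genes or 80% of all scorpion genes, and the missing fifth most likely reflects expression, depth and fragmentation rather than gene loss.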